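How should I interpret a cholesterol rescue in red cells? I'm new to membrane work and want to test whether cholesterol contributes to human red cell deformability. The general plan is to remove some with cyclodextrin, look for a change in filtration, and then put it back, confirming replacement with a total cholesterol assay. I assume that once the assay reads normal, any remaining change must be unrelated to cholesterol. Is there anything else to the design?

A total cholesterol reading comes from breaking up many cells and pooling their lipid, which erases all information about where it sat. A filtration reading comes from intact cells bending through pores. The first can therefore be normal while the second is not.

That is what happens in fresh human red cells given 0.9 mM methyl-β-cyclodextrin for 30 minutes and then 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes at room temperature. All the cholesterol comes back, but the cholesterol-enriched domains around the rim do not, and passage through 1.2 µm filters barely improves, if at all. Whether the lost domains or some other lasting effect of cyclodextrin causes the defect is unsettled. Either way, you cannot dismiss cholesterol using cells whose cholesterol distribution is still abnormal.

Here is how I would run it.

1. Work with newly drawn blood. A fortnight or so at 4 °C in EDTA costs you both domains and filterability.

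2. Split every sample into untreated, depleted and repleted tubes, and add a control tube with a cyclodextrin–cholesterol mixture balanced to leave content unchanged.

3. Measure content and filterability in each of the four. This matters more than anything else, because a rescue means that both have returned to the untreated level.

4. If you want to claim that domains came back, image live cells. Incubate them in suspension with the cholesterol probe mCherry-D4 at 0.55 µM for 25 minutes at 20 °C, then wash. Give them four minutes to attach and four to spread on poly-L-lysine, and keep separate tallies for the rim and the center. Do this in addition to filtration.

Then let the tubes decide. If the balanced control filters poorly, troubleshoot your reagent or handling. If it is normal and the repleted cells recover on both measures, accept the rescue. If they recover content alone, report exactly that, and make a different add-back dose or duration, with imaging, your next attempt.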